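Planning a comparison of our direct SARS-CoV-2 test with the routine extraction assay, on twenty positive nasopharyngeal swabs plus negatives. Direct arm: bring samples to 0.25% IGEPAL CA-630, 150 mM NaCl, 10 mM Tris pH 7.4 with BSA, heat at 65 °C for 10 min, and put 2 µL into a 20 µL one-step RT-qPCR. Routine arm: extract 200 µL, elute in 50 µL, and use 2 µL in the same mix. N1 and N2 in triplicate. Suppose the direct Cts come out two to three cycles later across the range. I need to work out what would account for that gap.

The two arms deliver different amounts of sample. Extracting 200 µL into 50 µL concentrates the RNA fourfold, so 2 µL of eluate represents 8 µL of transport medium. The direct reaction receives at most 2 µL, or 1.8 µL if the lysis reagents come from a tenfold concentrate. With full recovery and efficient PCR, this predicts a delay of 2.0 to 2.2 cycles. An extraction recovery of 70% would reduce it to about 1.6.

In the direct arm, the RNA loses its protective envelope and then spends ten minutes at 65 °C. Heat could break it, but adding even one cycle would require damage within half of the roughly 70-base target regions. Chemical hydrolysis near neutral pH is far too slow for that under these conditions. Swab RNases are a more credible source of modest loss, since they can act during warming, survive the heating and continue during any wait before reverse transcription. Keeping lysates cold and loading promptly limits this. Mild inhibition by unpurified medium could also add a fraction of a cycle.

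The likeliest explanation is therefore the roughly fourfold difference in sample input, which accounts for about two cycles and fits a constant offset across the range. The remaining cycle or so, where present, is compatible with modest inhibition, nuclease loss or incomplete release, without invoking heat fragmentation. Diluting the eluates about fourfold to match input should close most of the gap.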